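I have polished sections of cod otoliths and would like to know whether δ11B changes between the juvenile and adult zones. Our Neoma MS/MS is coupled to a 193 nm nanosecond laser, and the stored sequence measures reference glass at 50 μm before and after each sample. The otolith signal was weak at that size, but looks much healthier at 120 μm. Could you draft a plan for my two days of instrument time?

The usual response to weak signal is to widen the sample spot and leave the glass alone, but bracketing then fails to cancel the laser's bias. With your equipment, expect δ11B to shift upwards, although plasma-loading arguments predict the reverse.

1. Start with a clean skimmer cone, since deposits add their own bias.
2. On the zone poorest in boron, find the smallest spot giving about 40 mV of 11B on 10^11 Ω amplifiers. This needs roughly 10 μg/g boron. With less, precision may be worse than 1‰.
3. Most importantly, reset the glass to that diameter, within 10 μm, and use it for both zones. Keep fluence, repetition rate and mode identical too. Make no allowance for otoliths ablating faster, as diameter is the quantity to match.
4. Calculate measured minus accepted δ11B for secondary standards covering your textures and B/Ca, especially if you exceed 80 μm. Offsets should fall within combined uncertainty.

Remeasure any trial spots run against the smaller glass beam. The upward shift is only sparsely documented and varies with material, so no general correction exists.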